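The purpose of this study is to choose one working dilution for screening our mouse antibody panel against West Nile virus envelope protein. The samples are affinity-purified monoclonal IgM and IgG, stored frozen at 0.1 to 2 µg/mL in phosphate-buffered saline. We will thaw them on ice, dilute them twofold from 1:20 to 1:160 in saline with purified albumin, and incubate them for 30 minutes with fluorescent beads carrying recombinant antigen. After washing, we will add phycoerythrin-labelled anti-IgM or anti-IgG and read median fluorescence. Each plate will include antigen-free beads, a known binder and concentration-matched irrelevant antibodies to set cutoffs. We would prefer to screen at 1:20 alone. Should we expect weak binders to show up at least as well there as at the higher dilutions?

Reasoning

At 1:20, your antibodies will be at 5 to 100 ng/mL, which is about 0.03 to 0.7 nM for IgG and roughly six times lower for pentameric IgM. A weak binder will be far from saturation at those concentrations, so its signal should fall roughly in proportion as you dilute. For 1:160 to look better, something would have to overcome an eightfold loss of antibody.

One candidate is the hook effect, in which excess free antibody soaks up the detection reagent. You wash before adding the phycoerythrin conjugate, so that antibody is gone. Crowding on the bead is also implausible for weak binders occupying only a small fraction of the antigen. Some bound antibody will dissociate during washing, but the fraction lost should be similar at every dilution, leaving the order unchanged.

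Concentrated serum can suppress bead signals because complement deposits on bound antibody and obstructs detection, or because IgG and IgM compete for antigen, though results on the complement effect differ between labs. Your samples are purified monoclonals in saline, and purified albumin supplies no meaningful complement or competing immunoglobulin. Freezing and contact with plastic could cost you some antibody from such dilute stocks, particularly IgM, but losses in storage affect the whole series, and further dilution cannot recover them.

Nonspecific sticking could be greater at 1:20 and raise the cutoff. With no more than 100 ng/mL of antibody in an albumin carrier, it should be small. It also tends to scale with concentration much as weak specific binding does, whereas bead autofluorescence and conjugate background stay fixed. Dilution would therefore push a real signal towards that floor without improving its separation from your matched irrelevant antibodies, and the antigen-free beads will identify individually sticky clones.

Yes, you should expect weak binders to show up at least as well at 1:20, and usually better. I am quite confident of that for these samples, so go ahead as planned with 1:20 as your working dilution.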